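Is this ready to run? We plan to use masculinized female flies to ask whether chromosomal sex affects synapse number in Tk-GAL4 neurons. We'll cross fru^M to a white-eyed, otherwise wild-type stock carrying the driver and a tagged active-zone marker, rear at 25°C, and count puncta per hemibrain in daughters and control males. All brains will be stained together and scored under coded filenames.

Most reviewers would ask about staining variation and scorer bias, which your shared processing and coded files already cover.

What holds me back is that the design treats a genetic conversion as finished, then assigns every remaining difference to something else. A dominant allele can produce a trait without producing all of it, and how far it gets may depend on the other allele at the locus. Whatever is left unconverted then looks like evidence for a second influence.

Your conversion is fru^M over wild type, and your second influence is chromosomal sex. These daughters specify Tk-GAL4 neurons incompletely, so expect fewer labeled cells than in males. That would pull down puncta per hemibrain even if each neuron made a perfectly male number of synapses, and you would report a sex difference that owed something to your choice of cross.

Change the stock before starting. One copy of fru^M gives the full male complement when it lies over the fru^4-40 deficiency. Why is unresolved, as both kinds of female have one FruM-producing copy, but you can't substitute one for the other. Introduce fru^4-40 into the marker line, by recombination if a transgene is on the third chromosome, and use fru^M/fru^4-40 daughters. Add +/+, +/fru^4-40 and fru^M/fru^4-40 males to expose effects of the alleles themselves, plus females lacking fru^M. Don't bring in fru^FLP to clean up the pattern, because that knock-in partly disables fru. Count cell bodies as well as puncta in every hemibrain, noting dim ones, and establish that cell numbers match before interpreting synapse totals.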